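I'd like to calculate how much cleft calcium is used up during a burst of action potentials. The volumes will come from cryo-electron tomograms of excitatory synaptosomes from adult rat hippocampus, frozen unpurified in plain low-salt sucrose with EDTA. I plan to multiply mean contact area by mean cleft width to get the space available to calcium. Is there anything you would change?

Split the terminals by postsynaptic membrane before averaging. In your kind of sample, open patches border clefts roughly 30% wider than those of intact cultured synapses, whereas sealed compartments give about the cultured spacing. A wider cleft holds proportionally more calcium, so pooling predicts less depletion for a given influx than sealed terminals alone would. Calculate the two volumes separately, and measure intact synapses with matching landmarks. Run your burst with the sealed width if those synapses confirm it, and otherwise with their own width.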